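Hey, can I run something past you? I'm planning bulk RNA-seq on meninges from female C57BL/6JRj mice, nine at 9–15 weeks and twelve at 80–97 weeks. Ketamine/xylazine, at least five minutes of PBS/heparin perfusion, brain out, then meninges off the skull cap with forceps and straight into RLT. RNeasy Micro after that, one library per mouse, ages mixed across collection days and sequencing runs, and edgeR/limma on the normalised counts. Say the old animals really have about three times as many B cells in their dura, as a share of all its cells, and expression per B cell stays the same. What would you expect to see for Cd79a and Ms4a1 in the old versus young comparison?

I'd expect both genes to come up roughly threefold in the old mice, a log2 fold change of about 1.6, and they should move together from animal to animal.

Bulk RNA-seq measures each transcript's share of the tissue's RNA. Cd79a and Ms4a1 are essentially restricted to the B lineage, so their normalised counts depend on the fraction of cells that are B cells and how much each one expresses. Triple the first, hold the second constant, and the signal roughly triples. It won't be exact, because B cells are small and contribute less RNA than many of their neighbours, and the rest of the cell mix can shift with age. Still, the average RNA content of the other cells would have to change a great deal to erase that difference. TMM normalisation won't remove it either, since B cell genes make up such a small part of the library.

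The one thing I'd wonder about is B cells coming along from blood or skull marrow, as a large background in both groups would shrink the ratio. But five minutes of perfusion should clear most of the blood, and you're peeling the membrane off the bone without crushing it, the same way at both ages. I wouldn't expect that to change the result. Mixing ages across collection days and runs also keeps batch from posing as age.

With nine young and twelve old mice, a threefold change should be comfortably detectable at ordinary sequencing depth, even if the old animals are more variable. Cd79b and Cd19 should rise alongside them. When you write it up, describe it as higher B cell transcript abundance in the tissue, because the bulk counts alone would look the same whether there were more B cells or more expression per cell.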